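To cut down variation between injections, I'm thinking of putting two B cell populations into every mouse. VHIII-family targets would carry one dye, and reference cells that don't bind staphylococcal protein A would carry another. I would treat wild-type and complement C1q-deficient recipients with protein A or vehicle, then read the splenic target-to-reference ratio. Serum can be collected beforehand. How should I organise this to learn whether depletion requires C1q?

Ordinarily you would compare the ratios and assign any difference to C1q, but that assumes the hosts supply equivalent antibodies. Reference cells correct for delivery and recovery. They cannot correct for circulating IgG, which protein A needs to remove the targets. In C1q-deficient mice, depletion runs at around half the normal level, and human IgG brings it all the way back.

1. Profile both genotypes' sera by immunoassay, covering overall IgG, subclass composition and protein A-binding IgG. Dose for dose, some mouse subclasses support the whole effect and others nothing detectable.
2. If all three measures match, move to C1q reconstitution or acute inhibition in wild types. If any differs, divide each genotype into vehicle, protein A, IgG plus vehicle, and IgG plus protein A groups.
3. Deliver 1 mg of human polyclonal IgG intraperitoneally to the IgG groups 24 hours before the cell mixture. Monoclonal VHIII-family IgG2a is an unsafe replacement because the challenge can become rapidly lethal.
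4. Four hours after the cells, administer vehicle or 1 mg of endotoxin-free protein A intraperitoneally. Analyse spleens 72 hours afterwards.
5. Using the ratio as your measure of recovery, take 1 − (treated ratio / mean vehicle ratio) separately for every genotype and IgG combination.
6. If supplementation removes the difference, state that depletion does not require C1q in the presence of this IgG. If the difference holds, use reconstitution or inhibition.

*So what actually causes the deficit, and would your plan change with the answer?*

One candidate is a less effective antibody pool in the knockouts. Another is a true C1q function that human IgG bypasses, and the rescue doesn't choose between them. The plan holds under both, since it asks whether full depletion can occur without C1q and stops short of saying that C1q does nothing. Keep your two dyes, and profile the sera before allocating mice.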